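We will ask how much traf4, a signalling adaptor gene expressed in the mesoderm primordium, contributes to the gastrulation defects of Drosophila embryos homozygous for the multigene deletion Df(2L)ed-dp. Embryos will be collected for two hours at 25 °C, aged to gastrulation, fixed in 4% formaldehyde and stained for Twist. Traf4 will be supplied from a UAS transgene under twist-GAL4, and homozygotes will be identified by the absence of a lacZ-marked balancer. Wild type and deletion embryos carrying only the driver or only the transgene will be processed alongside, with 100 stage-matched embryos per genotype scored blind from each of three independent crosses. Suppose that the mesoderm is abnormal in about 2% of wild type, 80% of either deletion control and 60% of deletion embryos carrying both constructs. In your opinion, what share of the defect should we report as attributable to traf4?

The deletion adds 78 percentage points of abnormality and the transgene removes 20, giving about 26%. Treating that as the share due to traf4 assumes that the transgene restores normal function without causing defects itself.

That assumption is doubtful. GAL4 does not reproduce the endogenous dose, and Traf4 is an adaptor linked to JNK signalling and junction organisation, so excess could readily disturb the mesoderm. Neither single-construct control tests this, because neither drives expression. Even complete rescue could leave 60% abnormal if overexpression harmed a similar fraction, and harm to only a quarter of otherwise normal embryos would raise the underlying rescue to roughly 43%. Timing also matters: GAL4 must accumulate before Traf4 is made, so protein may arrive too late for furrowing and then become excessive during mesoderm spreading.

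No attributable share should therefore be reported. The result is a net rescue of 20 points, which supports a contribution and may substantially understate it. Score embryos carrying both constructs without the deletion, separating furrowing from later defects. To estimate the share, rescue the deletion with a genomic traf4 construct under its own regulatory sequences, and compare with a verified traf4 coding null.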